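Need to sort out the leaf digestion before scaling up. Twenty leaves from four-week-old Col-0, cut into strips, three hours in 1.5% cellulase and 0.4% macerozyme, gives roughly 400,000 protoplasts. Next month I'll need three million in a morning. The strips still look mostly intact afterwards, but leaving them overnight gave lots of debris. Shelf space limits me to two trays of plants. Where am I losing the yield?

Most of your yield is probably still inside the strips, because the enzyme isn't reaching the mesophyll. Twenty good leaves can give several million protoplasts, so two trays is plenty.

- Switch to the tape sandwich method. Stick the upper surface to labelling tape, peel off the lower epidermis with Magic tape, and digest peeled side down for 60 to 90 minutes at 40 rpm.
- If you prefer strips, cut them 0.5 to 1 mm wide with a fresh blade and vacuum infiltrate for 30 minutes.
- If peeled leaves also digest poorly, check that the pH is 5.7 and try fresh enzyme.

Trial five leaves each way, counting before and after washing to catch losses there. Rinse the leftovers with W5 to free trapped cells, and spin at 100 g.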